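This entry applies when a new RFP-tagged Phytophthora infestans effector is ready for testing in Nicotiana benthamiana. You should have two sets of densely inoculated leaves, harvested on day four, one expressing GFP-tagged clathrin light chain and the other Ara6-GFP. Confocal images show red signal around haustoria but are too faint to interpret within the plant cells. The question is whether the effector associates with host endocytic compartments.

1. Grind the leaves in cold, detergent-free buffer and remove debris. Membranes must stay intact for cargo to follow the bait.
2. Spin at 30,000 × g and **keep this pellet as the primary fraction**. Discarding it to pursue small coated vesicles can lose most of the recoverable effector, probably because plant clathrin persists on larger early endosomes.
3. Spin the supernatant at 100,000 × g for comparison. Expect weak recovery from this pellet, even if it contains both proteins, because they may occupy different vesicles.
4. Resuspend each pellet without detergent and give each its own anti-GFP beads. Only capture reveals which effector travels with the bait.
5. Blot eluates from equal leaf mass. Compare total effector and effector divided by captured bait, which allows for uneven capture. No fold difference is established, so confirm the choice for each new effector.
6. Check that eluates lack endoplasmic reticulum, Golgi and chloroplast markers, as well as a tagged secreted control that remains outside host cells. Spinning alone can retain them all.
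7. Report association. Claiming enclosure needs further evidence, such as protease protection.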